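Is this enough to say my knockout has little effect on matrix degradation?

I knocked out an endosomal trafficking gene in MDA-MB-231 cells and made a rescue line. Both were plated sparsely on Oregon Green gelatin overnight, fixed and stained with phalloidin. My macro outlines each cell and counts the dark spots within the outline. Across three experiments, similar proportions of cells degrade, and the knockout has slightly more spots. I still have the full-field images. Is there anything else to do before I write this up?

Yes, look between the cells. A trafficking defect can alter the release of protease on vesicles, so distant degradation may change far more than anything your macro sees. Pooling all spots per cell would dilute that change.

Fill the holes in your actin mask, then count spots blind, inside and outside it. Report three values for each experiment:

- Percentage degrading is 100 × cells with underlying spots ÷ all cells.
- Local activity is underlying spots ÷ degrading cells.
- Distant activity is outside spots ÷ (field area − mask area).

Keep density and incubation time matched, because the last value does not correct for cell number. Compare it with a coverslip incubated without cells. If it is no higher, your current analysis suffices.

Outside spots could also be footprints, so track both lines on the same gelatin, say every 10 minutes for 16 hours. If the line with more spots is no faster, extra travel is an unlikely cause. Before claiming secretion, look for the protease in conditioned medium and pelleted vesicles, then deplete it and recount.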